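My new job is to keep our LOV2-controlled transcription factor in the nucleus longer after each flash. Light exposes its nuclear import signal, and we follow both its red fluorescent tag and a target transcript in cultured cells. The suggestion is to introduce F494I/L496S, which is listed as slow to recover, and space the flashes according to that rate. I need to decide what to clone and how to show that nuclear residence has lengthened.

A bright nucleus long after a flash would look like success, but a factor that was always nuclear would give the same image. That is a real concern: F494I/L496S leaves the LOV2–Cre enzyme LiCre strongly active in unilluminated yeast, and other recovery mutations, fast ones included, often do likewise. With labs reporting mixed outcomes, only a test of our construct will settle it for us.

So I'll clone several slow candidates. Each goes beside the parent on flashed and unflashed plates, grown for the same time at the same temperature. I'll tabulate dark nuclear signal and dark transcript separately, then abandon anything that is already on or won't turn on.

I also can't take the spacing from the table. T418S shifts LiCre's inferred deactivation much less than it shifts recovery in a different assay on LOV2 alone. I'll compare surviving candidates with the parent across pulse periods and lit fractions, and time nuclear exit directly.

If one has a low baseline and lingers longer, we'll adopt it. If none does, we'll give the original factor more frequent flashes.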